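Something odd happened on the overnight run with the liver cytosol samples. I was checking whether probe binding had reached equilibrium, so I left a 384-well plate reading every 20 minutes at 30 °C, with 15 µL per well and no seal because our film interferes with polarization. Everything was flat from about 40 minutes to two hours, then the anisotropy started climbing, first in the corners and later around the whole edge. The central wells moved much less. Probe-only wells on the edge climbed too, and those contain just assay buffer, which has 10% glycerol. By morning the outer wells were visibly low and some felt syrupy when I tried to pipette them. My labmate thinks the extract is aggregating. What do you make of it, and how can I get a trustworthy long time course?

This looks like evaporation. As water leaves, the glycerol concentrates and the probe tumbles more slowly, raising its anisotropy. Corners and edges dry first, which fits the low, syrupy wells. Aggregating extract can't explain the rise in wells containing only probe, although the cytosol may have aggregated later as it dried.

Your plateau from 40 minutes to two hours already suggests that binding reaches equilibrium, so reading at about 60 minutes should work. I'd discard the later data, including the central wells, since drying also concentrates probe and protein.

For a trustworthy long course, keep the plate sealed between reads. Incubate it under foil at 30 °C, spin briefly, and peel just before reading at, say, 0.5, 1, 2, 4, 8 and 16 hours. Better still, use a separate sealed plate for each late point. Use 40 to 50 µL in standard 384-well plates if sample allows, fill the outer two rows and columns and any unused wells with water, and reset the read height. Keep the reader at 30 °C too, because anisotropy is temperature sensitive.

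If it must run unattended, try a humidity cassette or automated lid handling if your reader supports either. A clear-bottom plate read from below can stay sealed, provided the reader offers bottom polarization and the base doesn't distort it, so glass is best. Dropping the glycerol would reduce the artifact but wouldn't stop the drying.

Put probe-only wells at both central and outer sample positions, and accept the run for as long as they stay flat. Include cytosol with excess unlabeled competitor as well. If that climbs while probe alone stays steady, your labmate's aggregation idea is worth testing by spinning an aged sample and rereading the supernatant.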